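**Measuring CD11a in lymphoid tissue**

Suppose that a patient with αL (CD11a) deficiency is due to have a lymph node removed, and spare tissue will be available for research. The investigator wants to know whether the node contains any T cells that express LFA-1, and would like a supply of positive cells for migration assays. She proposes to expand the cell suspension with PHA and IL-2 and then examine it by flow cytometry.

The suspension must be examined before culture, alongside uncultured blood. In some patients, roughly 1–3% of blood mononuclear cells are memory T cells that have regained αL through genetic reversion. Even so, their lines, started with PHA and IL-2 and restimulated through CD3/CD28/CD2, lack detectable surface LFA-1. Deficient cells divide normally with CD3/CD28. Revertants appear not to divide with this stimulus or PHA, although the support for that is only anecdotal. Blood figures need not apply to a node.

First, stain both samples for αL and T cell subset markers. Sort any distinct positive population and sequence *ITGAL* without growing it, looking for a restored allele or compensating change. Few cells will remain for functional work.

Next, load unsorted cells with a division dye and stimulate them for five days. Keep αL antibody out of the culture by staining only a day-0 aliquot and the harvest. Compare division and absolute numbers of positive and negative cells within the CD4, CD8 or γδ subset. Give most weight to whether the positives divide, since activated naive cells acquire memory markers and distort a memory-only comparison. If they divide, try sorting and expanding them with feeders or cytokines.

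For a large positive supply, repair the mutation in the deficient line with CRISPR-Cas9 and a donor template. Expect about 20–30% to express αL after four days. Sort and expand these, then confirm restored ICAM-1 adhesion and migration.

Are these measures certain to deliver the cells she wants? No. Feeders and IL-7/IL-15 have not been shown to make natural revertants grow. Corrected cells do expand, but their equivalence to revertants remains an open question. She should therefore describe the node from uncultured cells and plan her migration assays around a corrected line.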